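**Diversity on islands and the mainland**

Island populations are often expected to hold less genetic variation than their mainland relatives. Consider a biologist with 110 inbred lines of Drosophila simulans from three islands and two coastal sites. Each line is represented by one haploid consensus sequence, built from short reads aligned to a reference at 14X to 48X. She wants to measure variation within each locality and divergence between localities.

Her main decision is which genomes to admit, since shallow ones understate distances. Demanding calls in nearly every line can conceal this bias by stripping out most variable sites and leaving reference-like sequence. She should instead plot distance, both to the reference and to a panel equally related to all localities, against depth. Using lines on the plateau, she averages pairwise differences per jointly called site, accepting gaps elsewhere. A locality without two such lines receives only a ratio: its diversity over that of depth-matched lines from one well-sampled locality, across the same regions.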